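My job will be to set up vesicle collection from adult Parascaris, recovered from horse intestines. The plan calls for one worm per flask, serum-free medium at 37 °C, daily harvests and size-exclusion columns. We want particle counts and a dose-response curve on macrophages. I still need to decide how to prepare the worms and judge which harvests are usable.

These animals come from a mixed microbial community, and I would like a single verdict on all of it. But a detector that works well on the conspicuous types can be blind to their relatives. I remember that the lectin IB4 picks out round microglia in mixed brain cultures while branched ones fade into the background, leaving the census short.

If agar is my lectin, what fades into the background? Mycoplasma would, and an endotoxin test wouldn't rescue me, since they lack lipopolysaccharide. In Ascaris cultures they can withstand washing, penicillin, streptomycin and amphotericin B, and end up among the vesicles. I could overcount particles and credit the worm with bacterial stimulation of TLR2. I don't know that Parascaris carries them, so I need to look.

Ciprofloxacin controls them in Ascaris, though the evidence is limited. I'll give all worms the three standard drugs, and give half ciprofloxacin too, at 10 µg/mL for washing and 5 µg/mL throughout culture. I'll compare mycoplasma, motility and vesicle activity before fixing the recipe. Every day's harvest will get a mycoplasma PCR and an agar plate, and must pass both before pooling.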